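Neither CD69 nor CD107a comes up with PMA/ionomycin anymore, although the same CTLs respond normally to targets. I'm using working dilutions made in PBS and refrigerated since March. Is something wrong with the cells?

Your cells are almost certainly fine, since they respond to targets, and the working dilutions have probably gone off. Both compounds are hydrophobic and stick to plastic, and PMA also degrades in aqueous solution. Losing CD69 points particularly to the PMA, which normally induces it on its own.

- Discard the PBS dilutions and go back to frozen DMSO stocks, or buy new ones if their history is doubtful.
- Make stocks in dry DMSO, such as 100 µg/ml PMA and 1 mg/ml ionomycin, and keep single-use aliquots in the dark at -20°C or below.
- Dilute into warm medium just before use, to final concentrations of 20 to 50 ng/ml PMA and 0.5 to 1 µg/ml ionomycin.
- Stimulate for three to four hours with CD107a antibody present from the start. Leave brefeldin A out of the CD69 wells, because it stops new CD69 reaching the surface.

To confirm, run old and fresh reagents side by side with unstimulated cells and your usual targets. If fresh dilutions also fail, borrow a working set or try a commercial stimulation cocktail without transport inhibitors. CD69 returning without CD107a would suggest weak ionomycin or too little calcium, so replace that stock and make sure you're stimulating in complete medium with no EDTA carried over.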